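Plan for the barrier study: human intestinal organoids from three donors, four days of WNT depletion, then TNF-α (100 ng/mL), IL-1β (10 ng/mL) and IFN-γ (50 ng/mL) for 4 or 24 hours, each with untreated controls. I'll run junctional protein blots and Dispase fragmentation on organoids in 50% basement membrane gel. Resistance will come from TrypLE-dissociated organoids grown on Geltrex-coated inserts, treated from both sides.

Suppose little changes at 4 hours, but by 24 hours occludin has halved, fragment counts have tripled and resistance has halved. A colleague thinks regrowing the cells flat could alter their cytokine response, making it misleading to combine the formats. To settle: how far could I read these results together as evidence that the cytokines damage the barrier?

Let's draw two columns, organoids and monolayers, each with its own untreated control. Dissociation, a stiff insert and regrowth could all change differentiation and cytokine sensitivity. Controls cancel baseline differences, but they don't cancel a difference in responsiveness, so we can't equate effect sizes across columns. To overturn our conclusion, though, flattening would have to create an injury that organoids don't suffer, and our organoids are losing occludin and cohesion themselves. Treating inserts from both sides also exposes the basolateral surface, as in the gel, so access is reasonably matched.

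Within each column, what else separates treated from control? By 24 hours, we may have more dying cells, since TNF-α and IFN-γ together can kill intestinal epithelium. That could plausibly contribute a good share of all three changes. It would still be barrier damage, but we would need a death readout, such as cleaved caspase-3 or LDH release, before claiming specific junctional regulation.

We should also subtract a coated blank insert, because its resistance doesn't cancel in a ratio. Leaving it in would understate the fall, however, so it couldn't manufacture our result.

So we can read these together as converging evidence that the cocktail damages the barrier by 24 hours, with little detectable effect at 4. The organoids show occludin loss and weaker cohesion, the monolayers show increased ionic leak, and agreement across formats strengthens the case. We should report each against its own control, without claiming that halving occludin caused the halving of resistance.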